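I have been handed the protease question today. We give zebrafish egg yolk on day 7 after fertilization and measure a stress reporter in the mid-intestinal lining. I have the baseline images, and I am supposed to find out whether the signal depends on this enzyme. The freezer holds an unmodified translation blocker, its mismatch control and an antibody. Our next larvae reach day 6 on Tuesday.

Injecting fresh eggs would leave little activity by feeding day. Do I need a carrier, then? My instinct says naked morpholino will sit in endosomes, but these pinocytic enterocytes let enough through to matter. I can just add it to their water.

On Tuesday I'll put siblings into 20 µM blocker or mismatch control. After 24 hours I'll add yolk, keeping the oligo concentration unchanged until imaging ends. I'll score only the uptake segment and expect partial loss. With so little prior evidence, I should stain for remaining protease there before trusting a negative.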